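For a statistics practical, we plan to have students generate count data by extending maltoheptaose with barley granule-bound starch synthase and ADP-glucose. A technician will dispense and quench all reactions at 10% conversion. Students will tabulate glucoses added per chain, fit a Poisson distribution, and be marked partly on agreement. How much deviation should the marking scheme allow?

Best answer: Student pipetting would normally set the tolerance, but your technician removes that source of scatter. Look instead at whether one event changes the odds of the next. Poisson counts require that it doesn't, and where a first event encourages a second, high counts are systematically too common.

Here the first addition turns a seven-unit chain into a much better substrate. Poisson predicts that about 5% of products will be extended again, whereas the figure could reach roughly 14% if the higher activity reflects faster reuse of released chains. You would penalize students for accurate work.

This enzyme has an unexplained break at eight units. It looks distributive on short chains and accumulates the seven-unit one, then becomes nearly three times as active and appears to add several glucoses per encounter.

Replace maltoheptaose with two reactions, one on maltotriose and one on maltooctaose, each at 5 mM with 7.5 mM ADP-glucose. Supply measured rates for each length and a spreadsheet that simulates single additions from them. Early maltotriose samples should match both that model and Poisson, while maltooctaose should show an extra tail. Pilot both, and set the marking tolerance from the scatter around each pilot profile.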